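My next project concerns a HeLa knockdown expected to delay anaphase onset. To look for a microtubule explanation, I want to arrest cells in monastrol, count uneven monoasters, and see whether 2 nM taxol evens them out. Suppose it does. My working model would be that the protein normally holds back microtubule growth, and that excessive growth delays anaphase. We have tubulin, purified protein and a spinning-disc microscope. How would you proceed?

I would test the first half of that model before building on it. In HeLa cells, removing DRG1 increases uneven monoasters and taxol rescues them, even though DRG1 is an assembly promoter and the depleted cells rebuild spindles more slowly after cold.

You may wonder how that can be. It is possible that disturbing regulation in either direction yields asymmetry. It is also possible that depletion leaves extra free tubulin, which speeds plus ends indirectly. You needn't choose between these, because in both cases the protein's role has to come from elsewhere.

Begin with your monoaster experiment, using three hours in 70 µM monastrol, and record a rescued phenotype as evidence that the protein participates in spindle dynamics.

Next, since results are mixed across laboratories, measure EB3 comet speeds in your depleted and control mitotic cells under identical conditions. "Excessive growth" stays in the model only if depletion makes the comets faster.

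Then ask what the protein does by itself. Starting from the conditions used for DRG1, incubate it at 1 µM with 1 mM GTP and 5 µM tubulin, a fifth of it fluorescent, for 30 minutes at 37 °C. Fix and inspect for filaments, making sure buffer and BSA give none. To detect the restraint you propose, repeat with sufficient tubulin for those controls to polymerise.

For stability, assemble 12 µM tubulin in 1 mM GTP without taxol, with or without 5 µM protein, for one hour at 37 °C. Follow with 30 minutes on ice and a cold spin, and compare sedimented polymer.

Finally, ice both cell populations for an hour, rewarm them, and track prometaphase spindle volume. Sample before rewarming too, as remnants can give recovery a head start.

Build your explanation of the anaphase delay around the direction that the biochemistry and regrowth jointly support.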